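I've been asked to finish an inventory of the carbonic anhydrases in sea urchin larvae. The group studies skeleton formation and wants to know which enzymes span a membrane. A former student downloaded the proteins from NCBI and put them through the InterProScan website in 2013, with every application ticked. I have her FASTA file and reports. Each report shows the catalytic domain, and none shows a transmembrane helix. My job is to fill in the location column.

These were public sequences submitted in 2013, so they may have matched UniProt exactly, even though they came from NCBI. The website could then omit helices for exact matches, reportedly for licensing reasons, probably by returning stored results without TMHMM. Her ticked boxes don't prove it ran. For now, I'll enter "undetermined" throughout.

The main job is to run TMHMM and SignalP directly on her original sequences. I can keep her domain assignments.

I'll also compare both ends with homologs and transcripts, since truncation can remove an anchor. An N-terminal helix may be a signal peptide, whereas one beyond the catalytic domain at the C terminus supports anchoring. Only complete proteins with a fresh negative become "predicted soluble", and this family needs a separate check for GPI anchors.

Evidence for the omission is thin, and versions may differ. Before trusting today's website, I'd submit a known UniProt membrane protein unchanged and with one conservative substitution. Helices appearing only in the edited copy would confirm the problem.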